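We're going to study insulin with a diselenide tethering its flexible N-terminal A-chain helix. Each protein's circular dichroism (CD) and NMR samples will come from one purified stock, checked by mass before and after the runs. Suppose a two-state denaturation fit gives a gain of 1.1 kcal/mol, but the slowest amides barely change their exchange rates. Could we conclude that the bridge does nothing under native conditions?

Degraded or mixed-up material would be the first suspect, but your shared stocks and mass checks address that. Look instead at the shape you have required the data to follow. When a model lacks a component, its remaining parameters cover for it, often without spoiling the fit. Neutron fits of oil-water mixtures can exaggerate interfacial area this way, probably because they omit a layer of surfactant headgroups.

Your missing component would be separate melting of the tethered helix. CD sees it, whereas the slowest amides report the last structure to open. A real local improvement probably gets entered as a global one, and dismissing the bridge would throw that improvement away.

So no: stabilizing a labile helix can make the CD gain far exceed the global gain, and little core slowing is what you should expect, though the evidence is limited. Match solution conditions and check for dimers. Then use early one-dimensional spectra to look for greater slowing next to the bridge, remembering that some neighbours may not respond. Sharper lines and slower proteolysis would support segmental stabilization. Quote global stability from the most protected amides only.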